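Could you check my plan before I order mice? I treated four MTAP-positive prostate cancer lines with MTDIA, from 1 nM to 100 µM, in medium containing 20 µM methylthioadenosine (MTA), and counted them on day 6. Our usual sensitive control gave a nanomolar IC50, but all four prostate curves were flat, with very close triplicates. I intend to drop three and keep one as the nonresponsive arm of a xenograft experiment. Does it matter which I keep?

Keep all four for now. A line that is flat on day 6 can have a nanomolar IC50 by day 12. Your control shows that the drug works, but neither it nor close triplicates shows that these lines were exposed long enough.

Repeat the experiment for at least 12 days. Cross your doses with 0, 10 and 20 µM MTA, each with an inhibitor-free control. Supplementation matters because the cells' own MTA escapes into the medium. Replace medium, drug and MTA every 48 hours.

On days 4, 8 and 12, count viable cells in an aliquot and move the rest into larger vessels. Correct for discarded cells, divide by the matching MTA-only count, and find the dose giving 0.5. Repeat erratic readings, extend the run if this IC50 is still falling, and report it with its day and MTA concentration.

Slow responders may initially compensate by making more MTAP. That evidence is only correlative, so a day-4 blot cannot settle your choice. Only a line that stays flat throughout belongs in your nonresponsive arm.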